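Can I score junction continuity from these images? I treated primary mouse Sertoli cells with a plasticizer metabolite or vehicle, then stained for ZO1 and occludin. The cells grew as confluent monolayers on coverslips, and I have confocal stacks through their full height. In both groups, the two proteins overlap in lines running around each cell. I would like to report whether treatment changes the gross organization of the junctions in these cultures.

Most people would project the stacks and compare cell outlines, and that is right here. Overlapping ZO1 and occludin can mislead in testis cross-sections, where the junctional mesh is cut edge-on and looks like basal dots and arcs whether whole or broken. That situation calls for surface views of whole tubules. Your cells lie flat on coverslips, so you already see the network face-on, where gaps are visible. Go ahead and compare unbroken outlines across several fields per culture. If the groups match, report no detectable change in gross continuity.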